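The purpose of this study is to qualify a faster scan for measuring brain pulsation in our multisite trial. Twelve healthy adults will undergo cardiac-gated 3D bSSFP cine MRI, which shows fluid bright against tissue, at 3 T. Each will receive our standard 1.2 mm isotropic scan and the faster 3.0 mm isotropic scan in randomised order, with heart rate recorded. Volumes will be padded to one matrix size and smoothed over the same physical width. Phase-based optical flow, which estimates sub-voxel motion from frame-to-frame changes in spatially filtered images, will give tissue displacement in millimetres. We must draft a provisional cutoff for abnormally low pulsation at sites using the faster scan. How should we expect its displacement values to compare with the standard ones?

Brain tissue moves roughly 0.05 to 0.2 mm per heartbeat, so both scans infer motion from small brightness changes. A 0.1 mm shift is about 8% of a standard voxel and 3% of a fast one. That does not itself make the faster scan read low, because blurring a moving edge preserves the distance it travels. Averaging neighbouring motions will flatten small peaks, but much of the brain moves coherently over centimetres, and your matched smoothing should keep that difference modest.

Thermal noise is also unlikely to dominate, since the larger voxels hold nearly sixteen times the volume, which helps offset the weaker motion signal. Heart rate differences should largely average out with paired scans in randomised order.

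The larger concern is brightness changing for reasons other than tissue movement. In bSSFP, cerebrospinal fluid is several times brighter than brain, and its signal fluctuates with flow at the cardiac frequency. The algorithm effectively divides the signal change by the local spatial gradient, and coarse voxels make that gradient shallower. Suppose a boundary voxel is half fluid, and the fluid signal varies by 5% of the fluid-to-tissue contrast. That 2.5% change mimics about 0.03 mm of movement across a 1.2 mm voxel, but 0.075 mm across a 3.0 mm voxel, comparable to the true displacement. Larger voxels also mix fluid into more of what you label tissue. Padding and smoothing cannot separate those signals again, and averaging heartbeats will not remove something locked to the pulse.

My forecast is that the faster scan risks reading higher, especially near the ventricles, brainstem and cortical surface, with closer agreement in deep white matter. I am moderately confident of the direction and much less sure of the size. A transferred or lowered cutoff could therefore pass patients whose pulsation is truly reduced. Derive the provisional cutoff from your paired measurements region by region, using tissue masks set well back from the fluid.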